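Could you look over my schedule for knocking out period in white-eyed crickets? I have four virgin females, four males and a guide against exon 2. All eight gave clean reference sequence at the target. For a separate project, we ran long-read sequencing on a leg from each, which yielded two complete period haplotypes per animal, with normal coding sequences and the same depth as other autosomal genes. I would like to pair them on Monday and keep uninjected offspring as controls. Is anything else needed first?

You have two complete period haplotypes from each of the very animals you will breed, and that settles their suitability. A clean target trace can mislead when one chromosome lacks a primer site, as happens with a large period deletion that this strain can carry. Your reads already establish sequence and copy number across the gene, which an assembly from some other white-eyed cricket could not have done. No further founder screening is needed.

1. Set up four single pairs on Monday and label the eggs by family.
2. Inject part of each fresh egg collection with Cas9 and your guide. Rear the remainder under the same conditions as controls.
3. Cross the injected survivors to uninjected animals from these families, and sequence exon 2 in their offspring to find transmitted frameshifts.
4. Intercross animals carrying the same frameshift. Expect about a quarter of their young to be homozygous if survival is unaffected.
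5. Entrain the mutants and their wild-type siblings together, then record their activity in constant darkness.

Keep all matings within the descendants of these eight founders.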